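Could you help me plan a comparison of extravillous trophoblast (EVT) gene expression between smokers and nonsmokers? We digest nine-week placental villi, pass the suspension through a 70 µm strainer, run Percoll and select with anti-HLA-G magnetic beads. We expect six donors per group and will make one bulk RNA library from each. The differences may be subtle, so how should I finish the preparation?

Most people would run a second column for extra purity and then lyse. However, digestion breaks the syncytiotrophoblast into multinucleated fragments that can survive straining and Percoll. They are weakly HLA-G-positive, so another column may simply catch them again. Each carries several cells' worth of RNA, and uneven carryover could look like an effect of smoking on hormone genes.

Separate them by size instead. Elute into about 1 mL of cold buffer, stain an aliquot with Hoechst and classify several hundred objects under the microscope. EVTs are small and have one nucleus, whereas fragments are roughly 25–80 µm across, with several nuclei in one cytoplasm. Spread the remainder thinly in a dish and remove the fragments with a micropipette, saving some as a reference. Recount, wash in cold PBS and lyse immediately.

Your libraries should show high HLA-G and MMP2, with CGB-family expression far below that reference. Evidence on how much carryover to expect is thin, so record the fragment count for every donor before and after cleanup.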